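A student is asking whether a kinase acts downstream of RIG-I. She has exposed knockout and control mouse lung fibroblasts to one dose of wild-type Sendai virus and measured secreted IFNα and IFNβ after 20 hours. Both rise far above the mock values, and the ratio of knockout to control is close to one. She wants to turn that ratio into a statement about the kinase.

Write the ratio as R(s, b), where s is the stimulus and b is the signalling branch being read. Dispensability predicts R ≈ 1 for every s and b. She has sampled a single s.

Generalising from it requires R to be independent of the stimulus. However, Sendai supplies both activating RNA and the antagonists C and V. If those suppress the route that uses the kinase, controls lose that route too, and a parallel route could give both genotypes equally abundant interferon. This explanation is unproven, and the masking is known only for one adaptor, but it shows what to vary.

She should therefore measure R with established C- or V-deficient strains beside wild-type virus, at equal dose and time, then with Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA.

Branches can also fail separately, so she must vary b. That means IL-6 and IκBα transcripts for NF-κB, early non-α4 IFNα transcripts for IRF7, and dimerisation for IRF3.

Ratios below one with several stimuli, corrected by restoring the kinase, support a contribution whatever her first ratio was.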